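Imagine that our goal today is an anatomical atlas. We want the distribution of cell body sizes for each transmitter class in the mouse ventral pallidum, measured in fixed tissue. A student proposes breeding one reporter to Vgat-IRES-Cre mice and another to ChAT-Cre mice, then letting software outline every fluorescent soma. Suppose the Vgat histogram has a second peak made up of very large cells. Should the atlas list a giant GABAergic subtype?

That peak would not justify a new entry, because cholinergic neurons here are large, and a Vgat-IRES-Cre cross can light up most of them. Deliver the reporter by Cre-dependent AAV in the adult, and very few are labeled. Our knowledge of this comes from just the ZsGreen reporter, in this area and the neighboring diagonal band.

Remember that recombination never reverses. Breeding gives you a lifetime record of Cre activity, while injection starts the record on the day of surgery. A brief spell of activity during development probably accounts for the difference.

The student's other cross is a reasonable choice, since ChAT-Cre usually performs about equally well by either route. Still, laboratories do not all get the same result, so stain your own sections for ChAT at the age the atlas describes. Expect at least nine in ten ChAT-Cre cells to stain, and change labeling method and restain if they fall short.

For the GABAergic page, inject adult Vgat mice, wait four weeks, and build the histogram from virus-labeled, ChAT-negative somata.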